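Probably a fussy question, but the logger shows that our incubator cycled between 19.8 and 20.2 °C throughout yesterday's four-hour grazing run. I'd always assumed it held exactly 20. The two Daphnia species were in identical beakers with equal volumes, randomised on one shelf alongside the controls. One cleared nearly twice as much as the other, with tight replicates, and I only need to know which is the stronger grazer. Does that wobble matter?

No, it doesn't matter. Cycling by 0.2 °C either side of the set point is normal for an incubator, and the water in your beakers will have varied even less than the air.

Even if clearance doubled with every 10 °C of warming, that wobble would shift it by only about 1.4% either way, against your nearly twofold difference. Both species also shared the same cycles on a randomised shelf, so the comparison is fair.

Report the temperature as 20 ± 0.2 °C and keep the result, with no need for a rerun. The species that cleared more is the stronger grazer per animal under your conditions.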